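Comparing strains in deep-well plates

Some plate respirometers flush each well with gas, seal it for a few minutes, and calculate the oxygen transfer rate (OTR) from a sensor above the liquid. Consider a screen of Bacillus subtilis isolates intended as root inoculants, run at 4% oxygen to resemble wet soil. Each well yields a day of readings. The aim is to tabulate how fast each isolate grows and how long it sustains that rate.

The usual practice is to fit an exponential to everything before the plateau. This assumes a sharp corner, as is normal in air. At a few percent oxygen, expect a shoulder lasting hours, so that practice understates the growth rate and overstates its duration.

Transfer is driven by the gap between saturation and actual dissolved oxygen, and saturation follows the gas above the well. That small oxygen reserve falls during sealing and declines further as respiration builds. The fraction lost per closure is OTR × liquid volume × closure time × RT / (oxygen partial pressure × gas volume). Calculate it for one well in consistent units, and inspect the sensor trace for drift between cycles, because a small dip does not guarantee a sharp corner.

For each isolate, plot ln(OTR) against time. Tabulate the slope of the straight portion as the growth rate, and its end as the end of unrestricted growth.

Evidence for this shape is limited, and oxygen affinity may contribute alongside depletion. Test your plate with several fills. Under transfer limitation, fuller wells slow earlier and plateau lower.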